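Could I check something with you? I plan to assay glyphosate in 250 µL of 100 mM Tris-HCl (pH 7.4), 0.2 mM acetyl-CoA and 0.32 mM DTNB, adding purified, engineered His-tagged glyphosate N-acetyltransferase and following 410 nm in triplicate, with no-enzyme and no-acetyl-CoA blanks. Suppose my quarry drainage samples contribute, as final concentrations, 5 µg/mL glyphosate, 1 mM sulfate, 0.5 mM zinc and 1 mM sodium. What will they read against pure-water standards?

The enzyme transfers an acetyl group to glyphosate's nitrogen, releasing CoA, whose thiol reacts with DTNB to give the yellow colour. The rate therefore depends on how much glyphosate is free to enter the active site. Sodium and sulfate at 1 mM should matter little, but glyphosate is a chelator, so I need to think about the zinc.

Your 5 µg/mL is about 30 µM, which puts zinc in roughly 17-fold excess. At pH 7.4, the complex has an apparent dissociation constant of very roughly a few micromolar. Could Tris keep the zinc occupied? It binds only weakly, and most of it is protonated at this pH, so I'd still expect something like 0.1 mM free zinc. That is enough to tie up well over 90% of the glyphosate. The complex can release it as the reaction proceeds, but colour will develop much more slowly. Any zinc binding to the enzyme or CoA would probably push the same way.

So your samples should read well below 5 µg/mL, possibly close to the blank. Neither blank will reveal this, because they measure background colour, and your standards contain no zinc.

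I'd add about 2 mM EDTA to samples and standards alike, a few minutes before the enzyme. It binds zinc far more tightly than glyphosate does, and the enzyme needs no metal. Then confirm recovery of a known glyphosate spike in the drainage water.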